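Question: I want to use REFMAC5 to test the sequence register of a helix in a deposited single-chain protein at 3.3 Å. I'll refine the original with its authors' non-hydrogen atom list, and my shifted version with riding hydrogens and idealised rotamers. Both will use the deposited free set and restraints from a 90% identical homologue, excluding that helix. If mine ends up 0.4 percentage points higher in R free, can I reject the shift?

Best answer: The usual objection is that R free values from different test reflections aren't comparable, but you are using the same set throughout.

However, your two jobs differ in something besides the hypothesis, and it is easy to overlook because it brings no new variables. An ingredient can be entirely determined by the rest of a model and still alter how that model refines. When only one candidate gets it, its effect is credited to the candidate.

Here only the shifted model gets hydrogens. You couldn't deduce the direction, and the cause is unknown, but in REFMAC5 at worse than 3 Å they usually push R free up by around half a point, and occasionally by nearly two. That could account for your whole gap, so you might discard a correct register.

So no, you couldn't reject it. Set MAKE HYDROGEN NO for both models, and treat them alike in every other respect, including rotamer tidying. Leave the X-ray weight on automatic. Give each 40 cycles with the homologue restraints, still excluding the disputed helix, and no jelly-body restraints. Follow that with a separate 20 cycles using only jelly-body restraints at sigma 0.01. Then compare R free, and since one helix may barely move a global statistic, inspect the difference maps around its bulky side chains before choosing.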